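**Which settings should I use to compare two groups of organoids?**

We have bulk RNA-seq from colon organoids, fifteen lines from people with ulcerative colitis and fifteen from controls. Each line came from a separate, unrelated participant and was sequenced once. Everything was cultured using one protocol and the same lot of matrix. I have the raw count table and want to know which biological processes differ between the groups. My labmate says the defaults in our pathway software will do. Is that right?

RNA-seq counts have a variance of roughly μ + αμ², where μ is the mean and α is the dispersion between replicates. Consequently, the default score in gene-set enrichment analysis (GSEA), SNR = (μ1 − μ2)/(σ1 + σ2), stops growing with read count once μ is well above 1/α, and its magnitude cannot exceed 1/√α.

That causes trouble when α is around 0.01 or lower, as it can be for repeated cultures of one line. Abundant changed genes get extreme scores that disappear when labels are shuffled, making their sets look falsely enriched. Preranked GSEA is preferable in that situation.

Your thirty lines, however, come from thirty unrelated participants. Dispersion between people is typically around 0.2, which caps the score a little above 2 and brings it to a plateau within a few tens of reads. Your labmate is right, and you can proceed normally.

1. Remove unexpressed genes and estimate dispersions from the raw table with edgeR. They should lie mostly above 0.1.
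2. Normalize the counts by the median-of-ratios method and calculate each gene's SNR.
3. For your records, sort genes by average count and boxplot SNR in groups of 1,000. Some widening at the very lowest counts is normal, and the rest should be about level.
4. Give GSEA the normalized matrix, the colitis and control labels, and your gene-set collection. Keep signal-to-noise ranking and the default weighting, and run 1,000 phenotype permutations.
5. Report normalized enrichment scores with false discovery rates, and read the leading-edge lists to see which genes drive each result.

There is no reason to switch to gene-set permutation here. Genes in a pathway often rise and fall together across people. Shuffling participants keeps that structure in the null distribution, whereas drawing random genes discards it and tends to make p-values too small.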